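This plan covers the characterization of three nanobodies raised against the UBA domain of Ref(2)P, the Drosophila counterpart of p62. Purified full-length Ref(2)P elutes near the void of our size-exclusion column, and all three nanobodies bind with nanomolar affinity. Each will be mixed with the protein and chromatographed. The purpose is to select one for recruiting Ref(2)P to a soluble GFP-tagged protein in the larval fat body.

The selection criterion will be preserved assembly at saturation. Ranking by affinity or epitope is insufficient, because a UBA nanobody can disperse human p62 oligomers while PB1 remains intact. That evidence covers one binder and may not transfer to flies, so each candidate will be tested.

1. Wild-type Ref(2)P and a PB1 mutant, verified as assembly-defective, will define the reference positions.
2. Each nanobody will be run alone and titrated into excess over subunits, with free binder well above its Kd.
3. All fractions through the free nanobody will be analysed on gels, particularly those at or slightly ahead of the mutant.
4. Full-length protein moving from the void to that region will be scored as disruption, subject to negative-stain particle counts. Fragmented or unrecovered protein will be scored separately.

A nanobody that co-elutes with intact oligomers will advance to degradation tests. Disruptive candidates will be reserved for organelles or dense assemblies, since a soluble target is unlikely to gather enough Atg8-binding motifs without receptor oligomerization.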